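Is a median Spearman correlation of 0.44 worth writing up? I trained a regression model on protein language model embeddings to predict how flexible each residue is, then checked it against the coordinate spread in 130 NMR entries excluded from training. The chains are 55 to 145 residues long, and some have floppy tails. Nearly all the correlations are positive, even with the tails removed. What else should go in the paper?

You can't interpret 0.44 until you know what recognizing loops would earn. Helices and strands usually vary less than the loops joining them, and trimming tails leaves that contrast intact. Even established predictors may do no better than this simple distinction.

1. Make local reference profiles. Superpose each ensemble in sliding ten-residue windows, then average each residue's RMSD across its windows. This removes rigid-body motion.

2. Build the competitor that matters. Predict secondary structure with PSIPRED and score coil 3, strand 2 and helix 1. Avoid observed assignments, which contain information your model never had. You can try all six orderings, but only on training proteins.

3. Score each method protein by protein. Calculate Spearman's ρ as the Pearson correlation of ranks, giving ties their average rank, since a three-level rule is full of ties. Include a disorder predictor and DynaMine, converted to 1−S².

4. Run the deciding test. Subtract the rule's ρ from yours for every protein and apply a Wilcoxon signed-rank test to the differences. Publish the median correlations, median difference and p-value. Without a significant advantage, you haven't shown skill beyond recognizing secondary structure. Any partial correlations should control for secondary structure too.

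5. Establish a realistic target. Give CABSflex one experimental model per protein and score its fluctuations the same way. Knowing the structure typically gets you only to around 0.7, so call that excellent and 0.6 very good, and state how often you reach each.

6. Inspect individual proteins. Check strongly negative cases for disulfides or bound cofactors. Plot the methods' scores against each other, and if they succeed on different proteins, try a cross-validated combination.

Those targets rest on limited evidence from small proteins, so recheck step 5 for longer or mostly disordered chains. Also, sparse restraints widen ensembles, so leave out claims about amplitudes or timescales unless you have independent dynamics data.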